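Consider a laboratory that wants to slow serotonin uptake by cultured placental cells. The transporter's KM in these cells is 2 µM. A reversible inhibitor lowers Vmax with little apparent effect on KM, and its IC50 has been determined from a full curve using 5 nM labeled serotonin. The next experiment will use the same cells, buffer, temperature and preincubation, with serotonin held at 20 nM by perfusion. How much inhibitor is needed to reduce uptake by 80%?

Substrate changes a transporter's mix of conformations only to the extent that it sets the transporter cycling. Idle serotonin transporters mostly face outward. Near saturation they collect facing inward, waiting on the slow potassium-bound return. An inhibitor that favors the inward form can therefore be some threefold more potent at high substrate, even when imprecise KM estimates suggest pure noncompetitive behavior. That figure rests on limited evidence, so predictions reaching KM or beyond call for IC50 measurements at both low and high substrate.

In this example, however, both concentrations are at most one hundredth of KM. Almost all the transporters are idle in either experiment, and the existing IC50 can be used directly.

First, confirm the degree of saturation with θ = [S]/(KM + [S]). It is about 0.0025 at 5 nM and 0.01 at 20 nM. Potency follows 1/IC50 = (1 − θ)/Kic + θ/Kiu, where Kic and Kiu are the apparent constants at rest and at saturation. Even if Kiu were a quarter of Kic, enough to give a threefold shift over a wide substrate range, IC50 would move by only about 2% here. This is well within ordinary assay error.

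Second, calculate the dose in the usual way. For a curve with a slope of one, the concentration giving fractional inhibition y is [I] = IC50 × y/(1 − y). Setting y to 0.8 gives four times the IC50. If the fitted Hill slope n differs from one, multiply the IC50 by 4^(1/n).

Third, carry the uncertainty of the fitted curve through to the dose. With a slope of one, simply multiply both IC50 confidence limits by four.

Finally, run the perfusion with a vehicle control and a blank for nonspecific uptake, sampling while accumulation is linear. Choosing this dose requires no additional substrate series or conformational binding assays, because the answer does not depend on settling the mechanism.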